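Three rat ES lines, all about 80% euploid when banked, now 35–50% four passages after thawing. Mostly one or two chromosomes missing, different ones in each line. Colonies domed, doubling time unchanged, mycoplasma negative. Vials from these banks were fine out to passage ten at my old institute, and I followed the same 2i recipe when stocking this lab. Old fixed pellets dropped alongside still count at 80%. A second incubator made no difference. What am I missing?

Did your CHIR99021 supplier change with the move? That's my best bet. Despite similar stated purity, some products can double aneuploidy or worse in rat ES cells within three passages while growth looks normal. Impurities may disturb segregation, though that's unproven.

Split a fresh thaw between your CHIR and your old lab's, in otherwise identical medium. After three or four passages, G-band about 55 spreads each, blind. If only theirs stays near 80%, buy that product and restart from unexposed vials.

Check harvesting too, since your old pellets don't control for hypotonic treatment or fixation, and overswollen cells lose chromosomes. Compare your usual harvest with fresh 75 mM KCl (5.6 g/L) for 5, 10 and 15 minutes at 37°C. Resuspend gently and add fresh 3:1 methanol and acetic acid dropwise.

If counts stay low, check with interphase FISH or send live cells to your old institute. Check inhibitor stock calculations and osmolality, then thaw another vial into their medium. Hold off rebanking meanwhile.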